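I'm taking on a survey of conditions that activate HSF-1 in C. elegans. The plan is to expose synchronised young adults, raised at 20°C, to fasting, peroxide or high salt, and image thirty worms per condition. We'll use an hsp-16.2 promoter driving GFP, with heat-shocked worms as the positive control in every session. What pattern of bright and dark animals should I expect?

My control uses a different stimulus from any of my questions, and everything is read through a single target. Such a control proves that the reporter can light up, but says little about which other inputs it can see. Different stresses may steer one transcription factor towards different promoters, leaving a perfectly functional reporter dark.

That is a proposed explanation for something that can happen in budding yeast. There, a synthetic heat shock element driving lacZ can pick up peroxide and largely miss glucose starvation, while tagged Hsp26 and Btn2 show the opposite preference. Heat induces them all. The evidence across labs is mixed, and I can't translate those preferences to worms. So I expect bright heated animals, but can't predict the rest. If fasted worms stay dark, I could wrongly write that fasting leaves HSF-1 inactive.

To find out whether this applies, I need both kinds of reporter, qualified for each stress. I'll add a line with a synthetic element and another with a chaperone tagged at its own locus. Every line will meet every treatment, over a range of doses and recovery times, beside worms given the same washes and transfers. A reproducible rise in any line makes a candidate, which I'll test by mutating that promoter's heat shock elements. I won't let a dark line overrule a bright one, and if all stay dark, I'll write "activation not detected".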